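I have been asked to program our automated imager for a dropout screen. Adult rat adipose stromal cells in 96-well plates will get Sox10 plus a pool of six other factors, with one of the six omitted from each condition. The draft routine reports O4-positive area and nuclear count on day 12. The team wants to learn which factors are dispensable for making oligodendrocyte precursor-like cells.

First I must make the software count cells that have both myelin-associated glycoprotein (MAG) and a small, branched outline. Sox10 stays in every dropout condition, and it can raise O4 and cell numbers unaided. I could remove an essential partner, see both readouts hold up, and wrongly call it dispensable.

Could I use another myelin channel? The untreated cells already carry CNPase, O1 and some MOG and MBP. MAG starts out absent and comes on unusually early in this system, so it is the useful one.

I also need to move the booking. Conversion only becomes visible around weeks three to four, so I will scan plates fixed at weeks four and six, tiling whole wells to catch rare colonies. Empty-vector wells will set the intensity cutoff. Each well's score will be 100 times its qualifying cells divided by its intact nuclei. An omission that pulls the score from the full-pool level toward Sox10 alone points to a needed factor. The supporting evidence is limited, so I will inspect the classified cells myself.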